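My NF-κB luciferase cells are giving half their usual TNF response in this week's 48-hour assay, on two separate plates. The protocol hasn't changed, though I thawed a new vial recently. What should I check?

The new vial is my first suspect. Recently thawed cells often respond weakly, so give them two or three passages, in their usual selection antibiotic if they have one. Check the vial's passage number too, since later stocks can have a partly silenced reporter.

Look at your raw counts first. If unstimulated and stimulated wells both halved, with fold induction intact, suspect fewer live cells or old luciferase substrate. Check confluence and viability, since growth differences compound over 48 hours. If the baseline rose, suspect stress or mycoplasma, which can activate NF-κB and is worth testing for now. If only the stimulated signal fell, the cells or the TNF have weakened. TNF loses activity with repeated thawing or dilute storage without carrier protein.

To separate these, run one plate with dose curves of current and fresh TNF, using fresh substrate and a parallel viability readout. Include the old cells if anyone still has them. Read a duplicate at about six hours, when the response is usually strong and growth matters less.

If fresh TNF restores the response, replace your aliquots. If the cells stay weak after a few passages or have mycoplasma, thaw an earlier vial, and check whether the serum lot changed. Meanwhile, compare treatments only against controls on the same plate.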